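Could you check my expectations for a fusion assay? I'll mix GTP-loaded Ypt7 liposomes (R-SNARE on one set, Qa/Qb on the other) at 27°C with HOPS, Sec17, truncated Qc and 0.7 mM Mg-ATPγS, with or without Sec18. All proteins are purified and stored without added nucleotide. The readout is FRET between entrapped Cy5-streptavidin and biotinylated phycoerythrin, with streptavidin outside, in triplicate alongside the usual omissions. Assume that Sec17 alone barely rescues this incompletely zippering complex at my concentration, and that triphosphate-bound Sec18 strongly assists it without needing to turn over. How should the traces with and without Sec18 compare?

Your FRET signal reports Cy5-streptavidin binding biotinylated phycoerythrin, which should happen only when the lumens join. Lysis could also bring the probes together, particularly with Sec17 inserting into membranes, but excess unlabelled streptavidin outside will capture escaped biotin sites. Leakage would have to outrun that competitor to mimic fusion, which is unlikely. Tethering or hemifusion alone would leave the probes apart, so if Sec18 gave no help, both traces would stay near baseline.

The nucleotide state also deserves a thought. ATPγS supports very little Sec18 turnover, but under your assumption binding is sufficient. At 0.7 mM it should load Sec18 well, and your protein stocks add no free ATP or ADP to compete. Slow hydrolysis would have to cause substantial disassembly of trans complexes to reverse the result, which is improbable here. Storage without nucleotide could weaken Sec18 hexamers, but with an active preparation I would expect that to affect the lag or size of the response rather than its direction.

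You should therefore see a clearly faster rise in FRET with Sec18, reaching substantially more content mixing over the same period. Without Sec18, the trace should be nearly flat or creep upward, because truncated Qc stalls zippering and your Sec17 barely rescues it. The Sec17 and Qc omissions should remain low. The exact fold difference can't be predicted from these details, but the gap would support assistance by Sec18 without a need for ATP-driven SNARE recycling.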